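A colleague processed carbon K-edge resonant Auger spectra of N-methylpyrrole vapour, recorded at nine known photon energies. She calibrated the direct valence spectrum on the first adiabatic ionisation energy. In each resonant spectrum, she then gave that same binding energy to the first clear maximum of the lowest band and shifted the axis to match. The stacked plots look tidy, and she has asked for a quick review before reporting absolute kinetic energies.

These kinetic energies could be too high by one to a few tenths of an eV, with a different error in each spectrum. On resonance, the first clear maximum may be a vibrationally excited level, because motion in the core-excited state can drain intensity from the origin. The tidy stack proves nothing, since those maxima were forced to coincide.

Her direct calibration can stand. She should now choose the resonant reference by how well it preserves its envelope. That means superimposing each isolated participator band on the direct one at all nine energies, at matched resolution and with adjustable height and offset. The least changed band with a distinct peak wins, however well known another band's energy is.

She should take that peak's direct binding energy as BE_ref, measure its resonant position KE_ref, and add Δ = (hν − BE_ref) − KE_ref to each raw axis. At fixed settings, Δ should not trace the absorption profile. The lowest band should also show nothing below its adiabatic energy beyond broadening and hot bands. Her original anchor remains valid wherever the origin is clearly identifiable.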